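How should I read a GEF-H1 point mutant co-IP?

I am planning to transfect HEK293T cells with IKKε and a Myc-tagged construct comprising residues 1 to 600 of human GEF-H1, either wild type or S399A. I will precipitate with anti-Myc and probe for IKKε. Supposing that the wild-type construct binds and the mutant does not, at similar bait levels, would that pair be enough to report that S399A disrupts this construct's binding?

Yes, that pair would be enough.

Extra mutants are needed when a substitution could shut off binding by raising phosphorylation at an inhibitory site elsewhere in the bait. Full-length GEF-H1 overexpressed in HEK293T cells behaves this way: S399A raises S886 phosphorylation and loses IKKε, while S399A/S886A binds.

Your construct ends at residue 600. It has no S886, so phosphorylation of that site on your bait cannot explain a loss, and there is no double mutant to make.

Run the ordinary comparison. Process both constructs side by side, with an empty-vector control to show how much IKKε sticks to the beads. Check that the inputs contain similar amounts of IKKε, divide the precipitated IKKε signal by the precipitated Myc signal, and repeat with independent transfections. As with any point mutant, a loss could reflect either a changed contact or a changed fold, so your proposed wording is the right strength.

If the blots look as you suppose, report that S399A disrupts IKKε binding by GEF-H1 residues 1 to 600.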